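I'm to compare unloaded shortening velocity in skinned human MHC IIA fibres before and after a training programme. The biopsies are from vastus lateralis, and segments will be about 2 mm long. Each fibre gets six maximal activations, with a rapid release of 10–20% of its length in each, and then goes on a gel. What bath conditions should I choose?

Habit says to keep fast fibres cool. Is that an inherited limit that might vanish with different handling? It can be: with glutaraldehyde-fixed ends, a first activation at 15°C and tiny oscillations, about 95% of IIA fibres remain usable through three minutes at 37°C. Cooling those experiments gives up body temperature needlessly.

But that tolerance probably depends in part on the fibre hardly moving. Mine are slack tests, with releases hundreds of times larger, repeated over several contractions. The good survival figures don't extend to them, whereas slack testing in a cool bath is well established.

I'll use the customary 15°C for both sets of biopsies, apply our normal tension checks, and report the temperature with the velocities.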